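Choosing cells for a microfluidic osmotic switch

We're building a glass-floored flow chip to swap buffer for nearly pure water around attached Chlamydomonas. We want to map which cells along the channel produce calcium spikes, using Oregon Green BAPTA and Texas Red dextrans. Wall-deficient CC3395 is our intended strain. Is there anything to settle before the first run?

Yes, the strain. Your chip still presents near-pure water to dye-loaded cells on glass, and CC3395 makes no detectable spikes under that treatment, so your map would be blank. Salt-sensitive cw15 is no better. With walled cells, expect responses in around half or more.

Make the shock solution 50 µM CaCl₂ in deionized water and ensure it fully displaces the buffer. Capture frames 200-300 ms apart with signal-to-noise of 10 or higher, scoring multi-frame rises above 3% in the smoothed, baseline-corrected green/red ratio. Load the chip with CC125 or CC1021.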